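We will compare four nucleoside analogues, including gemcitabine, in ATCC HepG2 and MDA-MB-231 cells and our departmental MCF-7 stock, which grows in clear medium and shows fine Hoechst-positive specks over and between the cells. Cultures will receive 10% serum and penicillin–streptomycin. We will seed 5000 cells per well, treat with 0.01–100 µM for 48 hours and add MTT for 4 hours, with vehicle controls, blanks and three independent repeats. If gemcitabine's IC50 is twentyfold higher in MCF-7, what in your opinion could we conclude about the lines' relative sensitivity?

A gemcitabine molecule added to a well must survive in the medium, enter a cell and be phosphorylated before it can disrupt DNA synthesis. In the MCF-7 wells it probably meets something else first. Fine Hoechst-positive specks over and between cells, in medium that stays clear, strongly suggest mycoplasma, which penicillin–streptomycin does not clear. Apoptotic debris is possible, but is usually coarser and less uniform.

Several common mycoplasmas carry cytidine deaminase, which converts gemcitabine to the far less active difluorodeoxyuridine. An infection heavy enough to see could remove much of the dose within hours. MCF-7 cells reaching S phase later would encounter little drug and still reduce MTT at 48 hours, while clean lines would remain exposed. This can plausibly shift an IC50 tenfold or more, enough to explain the whole difference. Vehicle controls and blanks would miss it, and repeats would reproduce it. The other analogues could be weakened or potentiated by mycoplasmal enzymes, depending on their structures.

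The twentyfold difference would therefore not establish that MCF-7 is intrinsically less sensitive, and drug destruction by mycoplasma is the leading explanation. The stock should be quarantined, all three lines tested by PCR, and the comparison run with authenticated, mycoplasma-free MCF-7.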